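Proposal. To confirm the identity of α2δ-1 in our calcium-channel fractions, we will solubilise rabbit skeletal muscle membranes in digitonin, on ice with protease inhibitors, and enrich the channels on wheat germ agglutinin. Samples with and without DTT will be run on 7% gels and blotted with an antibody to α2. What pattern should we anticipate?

Review. Degradation during extraction is the customary objection, and the cold and inhibitors address it. I paused instead over interpreting a band's movement as the loss of a partner, since proteins can change mobility while staying whole. Truncated α2δ-1 secreted from HEK293 cells does just that, inexplicably running about 20 kDa lower after reduction although mostly uncleaved. There, one must test for a retained C-terminus and mass.

To be fooled in that way, however, you need a largely unprocessed sample. Yours is the native, membrane-anchored muscle subunit, whose cleavage into disulphide-linked α2 and δ is well established. Expect a band near 175 kDa that falls to roughly 145 to 150 kDa with DTT. Proceed as written, and read the fall as release of δ.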